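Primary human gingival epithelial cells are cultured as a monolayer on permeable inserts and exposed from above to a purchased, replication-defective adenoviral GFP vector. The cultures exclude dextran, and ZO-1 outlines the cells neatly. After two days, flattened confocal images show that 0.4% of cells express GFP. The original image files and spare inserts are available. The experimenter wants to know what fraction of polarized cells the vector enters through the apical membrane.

Positives this rare in a primary culture could all be unpolarized cells resting on the sheet. Barrier tests cannot exclude that possibility, because the layer underneath remains sealed.

Let f be the fraction of cells that overlie the sheet, q their probability of expressing GFP, and p that probability for integrated cells. Flattening pools them, giving

m = (1 − f)p + fq.

If, for illustration, f = 0.02 and q = 0.20, then m = 0.4% with p = 0. Selecting the topmost cells only raises f.

One measurement cannot determine three unknowns, so position must be observed. Reslice the stacks in XZ and YZ. Classify each positive as integrated if it shares its neighbors' nuclear level and junctional belt, or overlying if it lies above them. Then

p = integrated positives / all integrated cells,

with overlying positives reported separately.

Equating p with entry assumes that cells stay put. Extrusion moves positives from the first term into the second, or into the medium, making p an underestimate. Test that assumption by comparing f with unexposed inserts, imaging sooner and inspecting apical washes.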